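About once a second, a gate that is supposed to stay open swings shut. It is the slow gate of a mutant chloride channel, CLC-0 Y512A, which people use to watch the channel's fast gate undisturbed. The leftover closures get counted as fast ones, so the fast gate seems too reluctant to open.

Biochemists meet something similar when they block a protein's pairing surface with an attached tail. A control tail, mutated so that it shouldn't bind, can inhibit just as completely, probably because tethering keeps it so close to its target. In each case, somebody has weakened a process and then reasoned as though it were gone.

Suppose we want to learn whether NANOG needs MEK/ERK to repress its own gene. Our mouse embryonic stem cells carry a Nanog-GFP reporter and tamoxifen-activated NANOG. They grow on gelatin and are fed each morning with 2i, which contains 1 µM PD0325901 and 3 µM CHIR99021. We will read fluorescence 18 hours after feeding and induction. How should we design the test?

With a MEK inhibitor already in the bottle, it is tempting to assume that the pathway is dealt with. But any activity that survives will be credited to something else. The medium is our mutant channel, and ERK is the gate that still moves. Like the mutant tail, it could deliver the whole effect, and we would announce independence.

No analogy tells you the timing, or which ingredient is responsible. CHIR can restore ERK phosphorylation from roughly eight hours after feeding, even without NANOG induction. PD alone in serum/LIF keeps it down, and abolishes the autorepression seen in 2i.

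So adapt cells for two passages to serum/LIF with neither drug, each alone, and both, making PD alone the deciding condition. Pair induced and uninduced cultures throughout. Because laboratories disagree about this effect, blot phosphorylated and total ERK yourselves, from one to 24 hours after feeding.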